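A marine chemist would naturally expect two pooled extracts to give more signal than either. But when seawater surfactants are measured with dyes, pooling lets the negatively charged ones conceal the positively charged ones, probably by pairing with them, and the reading falls.

A microbiologist might similarly trust a strong buffer to handle acidic culture fluid. Yet that fluid can still collapse the fluorescence of sensor bacteria, so an antimicrobial is misjudged. Nobody knows the mechanism. What unites the cases is that the readout depends on the target's neighbours in the tube.

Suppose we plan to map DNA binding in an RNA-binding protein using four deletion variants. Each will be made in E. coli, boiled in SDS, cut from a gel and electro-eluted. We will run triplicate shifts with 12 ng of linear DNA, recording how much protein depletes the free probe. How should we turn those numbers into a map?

We would be crediting every difference to the protein, although its companions may differ too, and a companion that interferes makes activity read low. Think of the protein as the concealed surfactant, the probe as the dye, and bacterial RNA as the concealing partner. As with the sensor bacteria, repetition won't repair the readout. A variant retaining more RNA could appear to have lost its DNA-binding region.

RNA can remain through boiling, SDS-PAGE and electro-elution and mask DNA binding, and since it arrives with the protein, keeping tubes separate won't help. Before mapping, titrate each variant with and without RNase pretreatment. Begin with 0.5 units of RNase A and 20 of T1 per 500 ng, for 30 minutes at 37°C, and include RNase-plus-DNA controls. Where RNA lingers or protein precipitates, try anion exchange or on-column urea washes with refolding. Score a variant as defective only when it is soluble, demonstrably RNA-free and still shifts poorly.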